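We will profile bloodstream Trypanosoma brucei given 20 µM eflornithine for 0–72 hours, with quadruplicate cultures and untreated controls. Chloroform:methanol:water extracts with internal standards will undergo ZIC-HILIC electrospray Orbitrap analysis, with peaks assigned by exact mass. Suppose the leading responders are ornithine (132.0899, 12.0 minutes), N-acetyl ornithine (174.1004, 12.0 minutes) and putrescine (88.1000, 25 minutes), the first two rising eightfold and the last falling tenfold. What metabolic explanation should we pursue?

Eflornithine inhibits ornithine decarboxylase, so ornithine should accumulate and putrescine should fall. It is tempting to add that the surplus ornithine gets acetylated, but first follow those two molecules to the detector.

Both should survive your extraction and enter the polar extract. On ZIC-HILIC they should then separate, because ornithine has two free amines and is strongly retained, whereas acetylation removes one positive charge and should bring elution forward by minutes. Yet both of your features appear at 12.0 minutes, far ahead of putrescine, and both rise eightfold. That suggests one compound giving two signals.

The electrospray source provides the route. Your masses differ by 42.0105, which is ketene, a characteristic loss from N-acetyl compounds. Acetylornithine that loses ketene gives an ion with exactly ornithine's formula, so mass accuracy cannot distinguish them, and internal standards for other compounds will not help. The reverse, acetylation of ornithine in the source, is much less plausible, and an acetonitrile adduct would add 41.027. True co-elution is possible but would be surprising on this column.

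The likeliest reading is therefore that the 12.0-minute "ornithine" is an in-source fragment of acetylornithine or an isomer of it. Free ornithine may well have risen too, but this peak does not establish that. It probably elutes later, where it may have been broad, suppressed or discarded as a duplicate assignment.

I would keep ornithine decarboxylase inhibition as the working explanation, supported by the drug's known action and the putrescine fall, but resolve the identities before pursuing an acetylation pathway. Inject ornithine and both N-alpha and N-delta acetylornithine standards separately, see whether the acetyl standards generate m/z 133.097 at 12.0 minutes, and check whether gentler source settings reduce it relative to 175.108. Then quantify ornithine at its own retention time. If acetylornithine is confirmed, labelled ornithine and a medium-only sample will show whether the cells make it or import it.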